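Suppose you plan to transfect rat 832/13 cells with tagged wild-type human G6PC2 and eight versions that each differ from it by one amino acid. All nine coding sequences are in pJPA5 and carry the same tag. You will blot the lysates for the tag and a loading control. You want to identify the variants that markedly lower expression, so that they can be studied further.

**Question 1. When can a comparison in one shared vector mislead?**

It can mislead when an expression gap between related proteins is taken as a property of the proteins themselves. A vector can limit one relative far more than the other. In 832/13 cells, human G6PC2 accumulates much less than G6PC1 from pcDNA3.1D, yet the two reach roughly equal levels from pJPA5. Before explaining that kind of gap, you should compare both proteins side by side in a second, high-expression vector.

**Question 2. Do these nine coding sequences need to be recloned?**

No. They are wild-type G6PC2 and its point variants, and the aim is to find marked losses of expression. One vector is enough for that purpose. Variants such as His177Tyr and Tyr207Ser are low both from pcDNA3.1D in COS cells and from pJPA5 in 832/13 cells. Wild-type G6PC2 also expresses well from pJPA5, so a large drop will be easy to see.

**Question 3. How should you run and read the screen?**

1. Transfect the wild type and all variants in parallel at the same plasmid dose. Include empty vector to identify background bands.
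2. Repeat the transfections with independent plasmid preparations, so that a poor batch of DNA is not mistaken for a poorly expressed variant.
3. Harvest at the same time after transfection, and blot lysate dilutions so that strong and weak bands can both be quantified.
4. Subtract background and divide each tag signal by its loading control.
5. Divide each variant's normalized signal by that of the wild type on the same blot.

Keep the whole panel in pJPA5, and take forward the variants that fall well below the wild type in every repeat.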